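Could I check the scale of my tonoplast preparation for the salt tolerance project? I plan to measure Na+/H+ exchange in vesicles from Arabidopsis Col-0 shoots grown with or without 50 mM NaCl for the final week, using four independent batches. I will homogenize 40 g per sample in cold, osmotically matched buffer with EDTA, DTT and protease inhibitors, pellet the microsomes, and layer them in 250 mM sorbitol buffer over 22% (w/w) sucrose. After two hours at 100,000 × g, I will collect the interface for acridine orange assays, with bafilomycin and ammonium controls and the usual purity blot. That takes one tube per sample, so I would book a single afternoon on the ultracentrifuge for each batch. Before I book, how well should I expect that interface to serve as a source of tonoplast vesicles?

Your 22% sucrose has a density of about 1.09 g/mL. Plasma membrane, thylakoids and mitochondria lie at roughly 1.15 or above, so they should pass through it. Tonoplast is much lighter, close to the density of the cushion itself, and sealed vesicles holding dilute buffer tend to stay on top. You will probably lose some denser tonoplast and collect some light Golgi and ER, but that is a reasonable trade for a transport assay, where only sealed vesicles count.

Can you afford that loss? I would expect 40 g of shoots to give around 20 to 40 mg of microsomal protein, which one large swinging-bucket tube should handle. If only 1 to 3% stays at the interface, you have roughly 0.2 to 1.2 mg. At 25 to 50 µg per trace, the middle of that range gives you fifteen to thirty traces. That covers replicates and your controls, although a poor preparation would not stretch to a full sodium concentration series.

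The salt treatment could shift vesicle density a little, but a week at 50 mM is mild, and I doubt it would change the fraction wholesale. Your blot should reveal a large difference in composition. Bafilomycin will show whether the V-ATPase builds the gradient, and ammonium will confirm that the quench reflects a pH difference, so I see no need for more controls.

The tighter constraint is the step before the cushion. At two or three millilitres of buffer per gram, each sample gives over 100 mL of homogenate. Pelleting a control and a treated sample therefore takes a large fixed-angle rotor and most of an hour. Add resuspension, the two-hour separation and a spin to concentrate the interface, and you are at four to five hours.

I am fairly confident that the interface will be a good source of enriched, transport-competent tonoplast, though less sure of the exact yield. Go ahead at 40 g, and book the full afternoon with both rotors.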